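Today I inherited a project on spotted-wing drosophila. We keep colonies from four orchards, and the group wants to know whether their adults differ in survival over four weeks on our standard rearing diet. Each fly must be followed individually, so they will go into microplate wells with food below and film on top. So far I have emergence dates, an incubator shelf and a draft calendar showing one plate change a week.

My instinct is to guard against shrivelled food with bigger wells, but that probably targets the wrong hazard. Water condenses in sealed wells, and the merging drops appear to kill flies by accident. Susceptibility varies by strain, so one orchard's flies could look short-lived merely because they handle wetness badly. Extra space does not fix this and may be worse for aged flies. What helps is a fresh plate every 2–3 days, so the calendar has to change first.

1. I will fill 96-well plates with about 170 µL per well, letting the food cool and lose its surface moisture before sealing.
2. I will slit a cross above each well so that I can aspirate flies in and out without anesthesia.
3. I will transfer on Mondays, Wednesdays and Fridays, keeping each fly's position. That makes about eleven transfers instead of three. If it is too much work, I will run fewer plates.
4. I will use a circulating fan and uniform lighting, since temperature differences could encourage droplets.
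5. I will record droplets at each transfer, and whether dead flies are wet or stuck.
6. For each day since transfer, I will divide deaths by the number alive at the start of that day. A rate that keeps rising with plate age and falling after replacement points to the housing.
7. I will allow a longer interval only after piloting weekly against frequent changes on replicate plates, alongside vials, for every colony and sex. The pilot must last all four weeks to catch effects on older flies. Everyone then gets the interval that the most sensitive colony needs, and I will distrust any colony gap that narrows with frequent changes.

The evidence covers only males of a few melanogaster strains, and water has not been isolated as the cause. My species may differ, and I cannot assume that frequent transfers restore full lifespan.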